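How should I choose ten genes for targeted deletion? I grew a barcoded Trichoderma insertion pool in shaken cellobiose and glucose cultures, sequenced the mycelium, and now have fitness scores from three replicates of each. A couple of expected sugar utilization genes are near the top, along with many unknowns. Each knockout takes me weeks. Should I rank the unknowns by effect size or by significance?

Repeat the screen on agar, harvesting new conidia, before choosing. Liquid replicates can correlate at just 0.1 even while expected genes show up, so either ranking could be mostly noise. Plates tend toward 0.6, though evidence is sparse, so calculate your own correlations for both.

Assuming your conidia are uninucleate, split a fresh batch into a reference, cellobiose plates, and glucose plates, then sequence the reference and the resulting spores. Delete genes depleted on cellobiose against both comparators, preferably through several insertions. Glucose keeps general sporulation mutants off your shortlist.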